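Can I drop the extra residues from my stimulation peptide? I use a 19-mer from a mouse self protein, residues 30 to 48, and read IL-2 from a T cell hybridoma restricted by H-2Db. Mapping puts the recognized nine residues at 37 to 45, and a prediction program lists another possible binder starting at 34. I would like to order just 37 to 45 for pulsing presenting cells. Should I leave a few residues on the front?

Order the exact nine-residue peptide, 37 to 45. Keeping four native residues ahead of the core is a sensible precaution for MHC class II, whose open groove lets flanks extend outward and where they can add severalfold to potency. Your restriction element, H-2Db, is class I. Its groove is closed at the ends and normally holds the peptide's own termini, so extra residues generally hinder binding until they are trimmed off. Use free termini, run your usual titration beside the 19-mer, and choose a working concentration from that curve.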